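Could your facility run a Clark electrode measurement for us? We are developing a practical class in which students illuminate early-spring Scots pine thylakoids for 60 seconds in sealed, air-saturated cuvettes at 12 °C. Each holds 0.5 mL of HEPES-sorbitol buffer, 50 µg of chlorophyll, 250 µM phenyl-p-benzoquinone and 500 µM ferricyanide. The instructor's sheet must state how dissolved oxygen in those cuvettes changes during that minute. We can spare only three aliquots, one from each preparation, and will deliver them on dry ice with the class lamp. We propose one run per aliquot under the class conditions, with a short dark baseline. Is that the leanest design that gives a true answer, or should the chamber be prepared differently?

Start with how much oxygen the cuvette holds. Air-saturated buffer at 12 °C contains a little over 300 µM, or about 160 nmol in half a millilitre. Healthy thylakoids making 100 µmol per milligram of chlorophyll per hour would add about 80 nmol in your minute. Early-spring pine often has strongly suppressed photosystem II, so 10 to 20 nmol is more plausible. That is still easy for a Clark electrode to see.

Next, ask whether anything runs out. Each oxygen molecule releases four electrons, and your quinone and ferricyanide together can accept enough for about 125 nmol of oxygen. That covers the minute. A modest rise is also unlikely to form bubbles so quickly, and an electrode that responds within several seconds can follow it.

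The direction of change is less certain. Illuminated thylakoids can also consume oxygen, for example at photosystem I. The added acceptors compete for those electrons, but when production is weak, the remaining uptake could cancel or exceed it. The trace might therefore rise, stay flat or fall. This is why flushing the chamber with nitrogen, although it makes a small rise easier to see, would mislead you. It could suppress uptake that the students' cuvettes will have. Their sheet needs the net change, which is exactly what the electrode reports at air saturation.

The dark baseline reveals drift and the electrode's own consumption, and the water jacket of a standard chamber limits lamp heating. Freezing may lower activity, but that is representative of material stored for a class. Three separate preparations also tell you more about what students will encounter than three repeats of one would.

Yes, run it as proposed, once per aliquot, air-saturated at 12 °C with the class lamp and a short dark baseline. I am confident this is the leanest valid design. Write the sheet from the measured net change and its range, whether oxygen rises or falls.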